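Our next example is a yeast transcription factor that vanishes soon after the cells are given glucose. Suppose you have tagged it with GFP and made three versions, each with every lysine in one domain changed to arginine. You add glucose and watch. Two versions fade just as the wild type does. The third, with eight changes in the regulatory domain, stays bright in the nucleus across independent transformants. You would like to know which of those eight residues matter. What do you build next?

Build two constructs with four changes each, and keep dividing whichever one persists. You would have reason to hesitate if you were discarding a domain because its mutant still vanished, since a load of substitutions can cancel the stabilizing effect of one among them. That calls for testing single sites. But look at what you have. Your eight changes together preserve the protein, so the effect you are following has plainly survived them. Ordinary subdivision is right. If neither half persists, try small combinations across the halves, because the lysines may stand in for one another.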